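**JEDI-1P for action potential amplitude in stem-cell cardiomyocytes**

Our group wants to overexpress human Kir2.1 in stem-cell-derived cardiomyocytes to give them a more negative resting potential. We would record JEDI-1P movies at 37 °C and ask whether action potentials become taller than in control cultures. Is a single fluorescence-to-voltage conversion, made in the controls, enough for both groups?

**Best answer**

Test that before relying on it. In HEK293T cells, excess Kir2.1 weakens ASAP-type signals and shifts their midpoints positive, with the mouse channel costing JEDI-1P roughly 15–30% of its response. Something similar in your cultures could disguise a change in spike height. The effect is not established in cardiomyocytes, at 37 °C or at native Kir2.1 levels.

At your recording temperature, clamp several cells per group from −120 to +80 mV. Compare sensor plus channel against an equal amount of sensor DNA plus filler, confirming Kir2.1 current and including strong expressers. Look at response size, midpoint and scatter.

If they differ, repeat with nonconducting Kir2.1-V302M. Should the difference disappear, check your voltage control and the mutant's expression. Should it persist, change the sensor or channel and compare again. A reasonable candidate is rEstus2s-A79W, which is virtually free of interference from mouse Kir2.1 in HEK293T cells but unproven in your system.

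Share one conversion between the groups only once all three features match.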